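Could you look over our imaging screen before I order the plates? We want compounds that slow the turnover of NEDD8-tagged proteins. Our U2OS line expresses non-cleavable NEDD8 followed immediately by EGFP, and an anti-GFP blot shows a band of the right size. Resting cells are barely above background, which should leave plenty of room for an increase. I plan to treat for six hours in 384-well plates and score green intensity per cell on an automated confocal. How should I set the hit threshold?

EGFP begins immediately after NEDD8 in your construct, and that arrangement is nearly dark in mammalian cells. Real stabilizers could raise the protein without crossing any sensible threshold. A correctly sized band does not establish that it fluoresces.

First, reclone with a spacer of about eight residues, keeping the junction non-cleavable. Try two candidates, since the evidence for this fix is limited to one spacer and one mouse line.

Next, force accumulation in your U2OS cells with the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. Image treated and untreated wells, and blot matched wells for GFP within the linear range. Divide the rise in mean cellular fluorescence by the rise in fusion band intensity. Do the same for a destabilized GFP known to fluoresce, using identical imaging settings and the same blot. If yours is severalfold dimmer, change the spacer.

Finally, confirm rapid turnover with a cycloheximide chase and blot. You can then set a threshold from the vehicle wells. Blot any important negatives, particularly autophagy inhibitors.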